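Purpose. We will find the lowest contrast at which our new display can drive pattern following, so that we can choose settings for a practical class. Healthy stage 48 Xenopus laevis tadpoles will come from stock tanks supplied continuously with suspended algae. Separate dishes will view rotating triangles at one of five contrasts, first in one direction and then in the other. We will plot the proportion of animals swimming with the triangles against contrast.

Transfer the tadpoles to algae-free medium 24 hours before their session, and feed them again only once it finishes. Stagger the transfers so that every contrast gets an equal fast. Animals taken straight from stock are likely to be full and often will not swim, leaving no direction to read. Since observed following equals the proportion scorable times the proportion of those following, idleness would lower the curve and make adequate contrasts look too faint. The interval is a rule of thumb, so verify activity and health in a few dishes first.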